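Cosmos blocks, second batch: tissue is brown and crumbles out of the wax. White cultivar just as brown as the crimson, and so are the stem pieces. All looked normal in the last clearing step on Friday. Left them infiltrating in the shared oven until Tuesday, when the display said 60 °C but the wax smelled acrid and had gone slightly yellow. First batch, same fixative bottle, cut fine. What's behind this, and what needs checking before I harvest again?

The wax almost certainly overheated and cooked the tissue. Paraffin shouldn't turn yellow and acrid in four days at a true 60 °C, so either someone turned the oven up over the weekend, or it runs hotter than it says, through a thermostat fault or a hot spot near the element. Browning in the white flowers and stems rules out petal pigment, and the good first batch and normal appearance on Friday argue against fixation.

The long infiltration probably added to the brittleness, and old, repeatedly heated wax could have contributed. Leftover water or clearing agent also makes tissue fall out of a block, but usually gives soft or chalky patches without this browning.

Ask who used the oven and whether their wax suffered too. Then put an independent probe in a beaker of fresh wax exactly where your samples stood, using a logger or maximum thermometer, ideally over a weekend. A steady high reading suggests bad calibration or a hot spot, which trying another shelf will distinguish. Spikes suggest a sticking thermostat or another user. If it holds at 58 to 60 °C, a temporary change of setting is likeliest. If it overshoots by itself, take it out of use, since overheated wax is a fire risk.

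Discard all the wax that was in there and clean the containers. Re-embedding won't repair the tissue, though an irreplaceable block may yield a few sections after you soak its cut face in ice water for 30 minutes.

Before harvesting properly, take a few spare stem pieces through to sectioning. Keep fresh wax 2 to 4 °C above its melting point, and give three or four changes over about a day, or two days for whole buds. Label the oven with your temperature and dates, or use another if you can't rely on it. When a weekend intervenes, hold fixed tissue in 70% ethanol, or let samples already in pure wax solidify and remelt them on Monday.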